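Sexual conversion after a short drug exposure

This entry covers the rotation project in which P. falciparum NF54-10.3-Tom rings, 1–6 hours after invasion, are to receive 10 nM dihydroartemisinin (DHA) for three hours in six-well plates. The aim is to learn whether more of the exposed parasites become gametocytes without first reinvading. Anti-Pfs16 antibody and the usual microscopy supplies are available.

Take the answer from gametocyte counts. After this pulse, the Pfs16-positive fraction climbs within the cycle while Giemsa and reporter counts remain about level, so the antibody alone would suggest an increase that they do not support.

1. On day 0, split the rings into DHA and drug-free wells, so that both share a starting population. Wash all wells after the pulse.
2. From day 1, maintain 50 mM N-acetylglucosamine. This stops asexual multiplication from adding later generations.
3. On day 1, record total parasitaemia in every well before schizonts rupture. Each arm needs its own denominator because DHA may remove some parasites.
4. On day 4, count gametocytes per red cell on Giemsa smears, which show development independently of Pfs16. Artemisinins can kill immature gametocytes, so some converts may be missed.
5. Calculate percentage conversion as 100 × day-4 gametocytaemia / day-1 parasitaemia. List gametocytaemia beside it, because a smaller denominator alone raises the rate.

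If only the staining rises, enter it in the project record as increased marker positivity with conversion unconfirmed.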